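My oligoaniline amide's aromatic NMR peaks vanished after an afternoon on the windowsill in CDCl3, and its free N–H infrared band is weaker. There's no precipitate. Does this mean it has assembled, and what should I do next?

Not necessarily. My first suspect is photooxidation, probably with acid doping, because sunlight and air generate HCl in chloroform and oligoanilines oxidise easily. Even a little radical cation can erase aromatic peaks through electron exchange. Oxidation or chloride binding can also weaken the free N–H band, so its loss is only an upper bound on new hydrogen bonding, although assembly may accompany either.

Wrap the tube in foil and compare its UV-visible and near infrared spectrum with a fresh solution's. A deeper colour and new long-wavelength absorption suggest oxidation or doping, and EPR would confirm radicals. Then split the sample. Add a little triethylamine to one portion and a reductant such as phenylhydrazine to another. Peaks returning with base implicate acid, while recovery only with reductant points to oxidation. If neither works, check for degradation by TLC and mass spectrometry.

To establish assembly, look for growing bonded N–H and carbonyl bands that match those of a concentrated or cooled unoxidised sample, backed by slower diffusion of the surviving alkyl signals in DOSY. A shift to lower wavenumber isn't enough, because oxidation itself can lower both bands in triarylamine amides and might do so in yours. Lack of precipitate tells you little, since stacks can stay dissolved.

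Repeat with CDCl3 freshly passed through basic alumina, keeping one tube dark and giving another timed lamp exposures. If you only need a clean spectrum, use fresh material in DMSO-d6, protected from light.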